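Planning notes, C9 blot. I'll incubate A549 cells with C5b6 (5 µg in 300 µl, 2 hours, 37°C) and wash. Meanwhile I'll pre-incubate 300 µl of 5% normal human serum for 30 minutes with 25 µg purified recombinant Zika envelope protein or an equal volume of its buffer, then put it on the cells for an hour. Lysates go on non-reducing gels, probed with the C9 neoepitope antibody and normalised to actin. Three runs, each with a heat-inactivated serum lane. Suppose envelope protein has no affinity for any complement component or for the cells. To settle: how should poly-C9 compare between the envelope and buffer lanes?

Let's put the amounts side by side. Our 300 µl of 5% serum contains 15 µl of serum, or roughly 1 mg of protein. Adding 25 µg of envelope protein raises that by about 2.5%. Could extra protein alone suppress C9 polymerisation? It would have to act through crowding or by coating surfaces, but crowding needs tens of milligrams per millilitre, and we are adding 0.08 mg/ml to a solution already rich in albumin.

In molar terms, we have roughly 1.7 µM envelope protein against about 40 nM C9, a fortyfold excess. That would matter for a binder, but with no affinity for complement or cells, it cannot sequester C9 or block insertion sites. Albumin is already present at roughly 30 µM.

Next we ask whether anything runs out. We offer about 15 pmol of C5b6, and the wash will remove much of it because membrane association is weak until C7 binds. The serum supplies roughly 10 pmol each of C7 and C9, with a few picomoles of C8. Retained C5b6 and the cells' CD59 will probably limit the band, but they do so equally in both lanes. Any complement decay during the 30-minute pre-incubation is also shared, and the matched buffer addition covers dilution and salts.

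We should therefore see essentially the same actin-normalised poly-C9 in the envelope and buffer lanes, a ratio near one, with little or none in the heat-inactivated lane. A reproducible, substantial decrease would not be explained by protein load.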